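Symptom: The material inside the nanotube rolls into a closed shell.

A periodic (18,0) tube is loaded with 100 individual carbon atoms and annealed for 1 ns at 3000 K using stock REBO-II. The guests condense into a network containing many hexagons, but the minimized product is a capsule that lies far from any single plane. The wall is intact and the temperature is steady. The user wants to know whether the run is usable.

Keep the result and analyze it normally. Curling suggests a parameter problem when hydrocarbon guests have had their C–H bonds weakened so much that too little hydrogen remains to cap a ribbon. This run began with carbon atoms alone, so there was no hydrogen to lose, and adjusting the C–H attraction would do nothing. Bare carbon networks tend to close because closure removes dangling bonds. Leave the potential unchanged, record the ring sizes and coordination numbers, and repeat from other starting positions to see how much the capsule's shape varies.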